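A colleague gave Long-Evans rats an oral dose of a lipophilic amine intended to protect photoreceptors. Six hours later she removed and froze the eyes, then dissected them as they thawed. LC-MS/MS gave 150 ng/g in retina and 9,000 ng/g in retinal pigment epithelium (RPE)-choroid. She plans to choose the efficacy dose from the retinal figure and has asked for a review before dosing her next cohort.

The retinal figure cannot yet support a dose. Lipophilic amines often bind melanin, and retina dissected fresh or thawed tends to carry pigment with it. If f is the contaminating mass fraction and R is the true RPE-choroid/retina concentration ratio, measured/true = 1 + f(R − 1). Here, 1% contamination would supply 90 of her 150 ng/g.

She should briefly fix the next eyes so that the layers part cleanly.

1. Choose the extraction solvent first. Incubate 1 µM drug with 1 mg/mL melanin for two hours, centrifuge, and measure recovery from the pellet. Try 4:1 ethanol:water with and without 100 mM ammonium hydroxide.
2. Immediately after euthanasia, sample the fluids with the eye in place to prevent collapse. Draw about 10 µL of aqueous through the cornea with a 30G syringe. Puncture 2 mm behind the limbus with a 20G needle and aspirate about 6 µL of vitreous through a pulled, broken-tipped capillary. Freeze both.
3. Enucleate, trim, and fix in 2 mL of 10% neutral buffered formalin for 90 minutes at room temperature. This step matters most. Less time leaves the tissue soft, and more makes it brittle.
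4. Blot, cut around the limbus, and remove the cornea, iris-ciliary body and lens.
5. Quarter the eyecup, clear the vitreous, and lift the retina after freeing it at the optic nerve and ora serrata. Pick off pigment and discard badly contaminated pieces.
6. Peel the RPE-choroid from the sclera, excluding ciliary remnants. Weigh and extract each tissue.
7. Confirm separation histologically, since melanin absorbance misses contamination below about 1%.

Drug loss in pigmented eyes appears small, but the evidence covers few compounds. She should fix one eye per validation rat, dissect its partner fresh, and keep retina, RPE-choroid and sclera together in both. Recovery is 100 × fixed/fresh concentration, with left-right fluid differences indicating noise. This check cannot exclude retinal loss or movement between layers.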